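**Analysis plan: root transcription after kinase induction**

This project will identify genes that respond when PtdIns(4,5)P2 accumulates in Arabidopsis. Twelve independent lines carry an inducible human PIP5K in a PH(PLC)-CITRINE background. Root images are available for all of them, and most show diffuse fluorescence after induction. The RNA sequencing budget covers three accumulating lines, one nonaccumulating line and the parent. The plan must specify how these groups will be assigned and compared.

All twelve lines will be classified by lipid analysis before any RNA is collected. PH(PLC) images will play no part, because roots with abundant new PtdIns(4,5)P2 can show no recruitment. An image-based negative control could thus be a strong accumulator, masking the genes we seek.

Each line and the parent will provide at least three induced and three mock samples, each containing three six-day-old seedlings. About 20 hours with 10 µCi of ³²P-orthophosphate will be followed by extraction, thin-layer chromatography and phosphorimaging. PtdInsP2 and PtdInsP will be normalized to total labeled phospholipid.

Accumulators must match the parent under mock treatment and reproducibly exceed its induced/mock change in both PtdInsP2 and PtdInsP2/PtdInsP. Our provisional twofold threshold is unvalidated and will be checked against replicate spread. The negative line must resemble the parent under both treatments. Plasma membrane loss of the PtdIns4P reporter PH(FAPP1) will count only as corroboration.

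We will sequence after the shortest induction that adequately shifts the lipids and test for a group-by-treatment interaction. Hits may reflect PtdInsP depletion as well as PtdInsP2 gain.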